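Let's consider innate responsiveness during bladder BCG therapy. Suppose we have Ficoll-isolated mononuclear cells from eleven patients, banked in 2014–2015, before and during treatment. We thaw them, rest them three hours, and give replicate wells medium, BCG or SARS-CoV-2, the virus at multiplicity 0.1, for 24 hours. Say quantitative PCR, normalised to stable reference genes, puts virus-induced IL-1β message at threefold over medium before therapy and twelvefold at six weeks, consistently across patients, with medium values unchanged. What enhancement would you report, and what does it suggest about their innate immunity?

Restimulation assays are usually established on fresh blood cells, and reading them as innate relies on having functional monocytes in comparable numbers, with little antigen-specific memory contributing. Your samples could look vulnerable on that last point, but blood banked in 2014–2015 predates both SARS-CoV-2 and its vaccines. Cross-reactive T cells from seasonal coronaviruses may be present, but they are rare, and their contribution would have to rise sharply in nearly every patient within six weeks. Washing also removes most donor antibody, and IL-1β message here comes mainly from monocytes.

Long storage can blunt monocyte responses, but both time points were stored for almost the same time, and the induction shows that the cells still respond. Cell composition matters a little more, since therapy could raise the monocyte fraction. However, each sample is compared with its own medium control, and a shift large enough to explain your result should also have raised the medium values, which did not change.

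I would report a fourfold enhancement of virus-induced IL-1β mRNA at six weeks, from threefold to twelvefold over medium. This suggests that bladder BCG makes circulating cells more responsive to an unrelated stimulus without raising their resting IL-1β expression, consistent with systemic trained immunity. Keep the claim to transcription during treatment, since secreted cytokine, persistence after therapy and protection from infection were not measured.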